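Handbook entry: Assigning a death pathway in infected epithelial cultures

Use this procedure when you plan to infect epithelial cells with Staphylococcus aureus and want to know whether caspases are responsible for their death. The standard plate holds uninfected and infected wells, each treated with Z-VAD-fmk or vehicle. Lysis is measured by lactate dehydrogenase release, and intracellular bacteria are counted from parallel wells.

Protection by Z-VAD-fmk is usually credited to caspases, but the drug also inhibits purified staphopain A, an S. aureus protease that speeds epithelial death.

1. Record any death the drug reduces as "Z-VAD-fmk-sensitive", because protection does not identify the target.
2. Keep that wording when bacterial counts match, because losing staphopain A can reduce killing without altering counts.
3. Try infecting normal and caspase-deficient cells without the drug, because less death in deficient cells independently shows a requirement.
4. Write "caspase-dependent" only once you have such evidence that caspases are needed.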